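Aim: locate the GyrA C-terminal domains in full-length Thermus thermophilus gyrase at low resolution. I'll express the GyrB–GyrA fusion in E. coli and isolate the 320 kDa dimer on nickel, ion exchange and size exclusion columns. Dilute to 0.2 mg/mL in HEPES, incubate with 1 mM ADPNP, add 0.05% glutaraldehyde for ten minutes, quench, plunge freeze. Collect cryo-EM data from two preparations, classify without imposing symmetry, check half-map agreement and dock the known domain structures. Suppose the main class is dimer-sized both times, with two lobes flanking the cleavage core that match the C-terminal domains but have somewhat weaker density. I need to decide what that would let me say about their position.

Glutaraldehyde links nearby amines, mainly lysines, so it stabilises contacts that a protein already makes. Could it have built these lobes from neighbouring molecules? At 0.2 mg/mL the dimer is roughly 0.6 µM, which strongly favours links within a particle, and joined dimers would be too large for the main class. Fixation could enrich one of the positions a mobile domain visits, but ten minutes at 0.05% is mild and unlikely to invent a domain-scale arrangement with a recognisable core and two matching lobes. Both lobes also appear without imposed symmetry, in two preparations.

Weaker density is expected for domains on flexible linkers, because averaging over slightly different positions blurs them.

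Given agreeing half-maps and good docking, I can say that the C-terminal domains flank the cleavage core, one on each side, in the main population of the lightly crosslinked, DNA-free fusion enzyme incubated with ADPNP. I'll report these as approximate average positions, probably with some mobility, which meets the low-resolution aim.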